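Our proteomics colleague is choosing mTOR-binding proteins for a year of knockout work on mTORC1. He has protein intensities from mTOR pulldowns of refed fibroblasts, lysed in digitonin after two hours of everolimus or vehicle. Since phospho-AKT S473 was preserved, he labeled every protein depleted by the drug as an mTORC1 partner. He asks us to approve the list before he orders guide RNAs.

Hold the order, because the list may include mTORC2 partners. Within two hours, everolimus can reduce the Rictor recovered with mTOR as well as the Raptor, without lowering phospho-AKT. Continued signaling does not show that a complex survives extraction. He should normalize Rictor to precipitated mTOR and compare drug with vehicle across his replicates to see whether this happened here. Proteins accompanying Rictor could have fallen with it. He should relabel the hits as having drug-sensitive recovery, then assign them using separate Raptor and Rictor pulldowns before choosing knockouts.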